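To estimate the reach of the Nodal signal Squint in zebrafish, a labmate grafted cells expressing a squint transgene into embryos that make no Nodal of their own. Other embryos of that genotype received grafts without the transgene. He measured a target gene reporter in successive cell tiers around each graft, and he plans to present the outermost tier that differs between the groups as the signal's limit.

Repeat both kinds of graft in hosts lacking maternal and zygotic One-eyed pinhead, the coreceptor Squint needs. Distant cells may change even when they cannot receive the signal, and your present comparison would count that as reach. These hosts need their own transgene-free grafts because their resting fluorescence may differ.

For each tier, calculate (Squint graft − plain graft) in Nodal-deficient hosts, then subtract the same difference in coreceptor-deficient hosts. Report the farthest tier whose confidence interval across embryos stays above zero, provided nearer tiers also respond. This assumes both hosts experience similar side effects.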